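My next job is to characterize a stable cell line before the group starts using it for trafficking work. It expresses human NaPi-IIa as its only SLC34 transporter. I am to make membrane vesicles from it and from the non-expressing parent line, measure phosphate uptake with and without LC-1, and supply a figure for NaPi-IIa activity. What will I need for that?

The word "human" makes me pause. LC-1 hits the whole SLC34 family, and in vesicles from human kidney it takes out roughly 20–40 percentage points more sodium-dependent uptake than selective BAY-767 does. With kidney tissue, I would run both to avoid giving NaPi-IIa too much credit.

But this line has no NaPi-IIb or NaPi-IIc for LC-1 to block. Here it can serve as a NaPi-IIa inhibitor, just as requested.

I will treat vesicles from each line with 100 µM LC-1 or vehicle, keeping 1% DMSO everywhere. Uptake will last 10 seconds at 25°C and pH 7.4. For each condition, I will take uptake per milligram of protein in 125 mM NaCl and subtract that in 125 mM KCl. Then I will subtract the corresponding parent-line value to remove the host cells' own transport.

The corrected vehicle rate minus the corrected LC-1 rate is the figure I need. I will use LC-1 alone and hand that over as NaPi-IIa activity.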